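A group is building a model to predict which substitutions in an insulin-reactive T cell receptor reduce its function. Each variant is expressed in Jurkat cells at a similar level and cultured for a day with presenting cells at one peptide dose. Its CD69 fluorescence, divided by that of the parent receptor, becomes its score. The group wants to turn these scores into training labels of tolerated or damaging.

The labels depend on how a score arises. Suppose, for illustration, that background-subtracted CD69, C, approaches a shared plateau P at a rate r set by receptor signalling. Then dC/dt = r(P − C), giving C = P(1 − exp(−rt)). For variant rate v and parent rate p:

Score = (1 − exp(−vt)) / (1 − exp(−pt)).

At short times this approaches v/p, which carries the information wanted. At long times it approaches 1 for any responding variant. A substitution costing roughly tenfold in sensitivity can thus be labelled tolerated, and the predictor will learn that error.

Remeasure the panel at about 4 hours before training. Subtract vehicle backgrounds, calculate the scores again, and require matching 4-hour anti-CD3 responses. For labels expressing fold sensitivity, titrate the peptide and divide the variant's dose by the parent's dose at equal CD69.

The equation does not establish the best time, and experimental support for 4 hours is sparse. Follow the parent at 2, 4, 6 and 20 hours, and select a point above background on the rising part of its curve.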